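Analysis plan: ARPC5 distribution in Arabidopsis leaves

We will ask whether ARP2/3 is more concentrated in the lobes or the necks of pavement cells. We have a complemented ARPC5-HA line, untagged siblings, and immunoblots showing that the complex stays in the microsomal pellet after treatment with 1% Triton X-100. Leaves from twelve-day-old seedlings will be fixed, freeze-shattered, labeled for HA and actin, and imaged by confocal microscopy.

The customary preparation, aldehyde followed by detergent, can wash ARP2/3 out of these cells, whatever its Triton resistance in microsomes. We will therefore anchor it first with the amine-to-thiol crosslinker MBS. Substituting saponin is not an established remedy.

Leaves will spend 20 minutes at room temperature in PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) containing 0.05% Triton and 400 µM MBS, freshly diluted from dry DMSO. One hour in PEM with 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde will follow. Both baths will exclude Tris, glycine and thiols. After washing and shattering, we will permeabilize for one hour in PBS with 0.1% Triton, quench with glycine, and label.

Because support for MBS is qualitative and comes from one laboratory, we will first image preparations with and without it, alongside untagged siblings, at identical settings. Only actin-positive cells will be scored, since antibodies demonstrably entered them. The outcome will be puncta per unit area in lobes versus necks, summarized per plant.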